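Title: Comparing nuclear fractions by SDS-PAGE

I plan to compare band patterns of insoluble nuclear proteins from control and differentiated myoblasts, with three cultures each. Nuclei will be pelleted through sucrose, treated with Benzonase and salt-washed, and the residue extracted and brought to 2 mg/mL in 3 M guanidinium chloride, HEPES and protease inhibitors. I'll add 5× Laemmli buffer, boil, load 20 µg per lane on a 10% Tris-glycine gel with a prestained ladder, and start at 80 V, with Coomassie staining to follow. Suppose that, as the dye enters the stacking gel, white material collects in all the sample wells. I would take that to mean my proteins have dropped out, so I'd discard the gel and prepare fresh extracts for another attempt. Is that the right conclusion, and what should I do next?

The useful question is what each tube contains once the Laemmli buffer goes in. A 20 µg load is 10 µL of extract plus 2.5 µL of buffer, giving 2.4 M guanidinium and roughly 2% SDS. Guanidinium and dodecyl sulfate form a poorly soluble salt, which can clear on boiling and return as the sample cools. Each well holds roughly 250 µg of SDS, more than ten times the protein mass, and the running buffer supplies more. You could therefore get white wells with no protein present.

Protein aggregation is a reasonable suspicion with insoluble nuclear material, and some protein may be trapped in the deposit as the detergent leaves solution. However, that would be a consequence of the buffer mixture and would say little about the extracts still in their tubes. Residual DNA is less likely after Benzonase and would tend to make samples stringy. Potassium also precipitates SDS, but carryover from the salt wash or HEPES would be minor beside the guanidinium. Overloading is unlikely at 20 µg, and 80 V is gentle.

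Does enough protein get past the deposit to give readable lanes? That cannot be worked out from the quantities. Experimental evidence, though not extensive, shows that extracts in about 3 M guanidinium can give resolved, Coomassie-stainable bands despite the white wells. Your six samples also have matched salt, which helps neighbouring lanes run alike. Discarding the gel would probably waste a usable comparison.

Keep it running at 80 V until you see both the precipitate and the dye front inside the stacking gel, because acting sooner risks rinsing away sample. Switch off the power and gently flush each well with running buffer. Next, replace the buffer in the gel compartment with fresh buffer to remove excess salt. Finish the run normally and stain. Look for even lane widths and distinct bands from top to bottom, and if you have them, compare control and differentiated patterns as planned.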